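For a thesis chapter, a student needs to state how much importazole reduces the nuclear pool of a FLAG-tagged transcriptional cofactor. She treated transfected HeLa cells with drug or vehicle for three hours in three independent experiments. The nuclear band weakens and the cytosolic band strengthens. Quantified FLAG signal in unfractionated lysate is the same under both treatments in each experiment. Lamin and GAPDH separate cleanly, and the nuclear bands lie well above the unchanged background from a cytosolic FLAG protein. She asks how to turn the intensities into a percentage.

Begin with what sets the strength of a nuclear band. If T is the total tagged protein per cell and f is the share in the nucleus, the lamin-normalized signal is N = a × T × f, where a reflects recovery and detection. For samples processed together and measured in the linear range, a cancels:

N_drug / N_vehicle = (T_drug / T_vehicle) × (f_drug / f_vehicle).

The first factor causes trouble when importazole lowers the abundance of a transiently expressed protein. Both fractions can then fade, and nuclear loss has to be judged against the general decline. This happens in some systems and not others, which is why each construct should be checked in whole lysate.

Here, that measurement is already in hand, for the same protein in the same experiments, and the total is unchanged. The first factor equals one, leaving:

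N_drug / N_vehicle = f_drug / f_vehicle.

The ordinary reading is therefore right. Signal missing from the nucleus represents protein located elsewhere, which agrees with the stronger cytosolic band. She can proceed directly.

1. Divide each nuclear FLAG intensity by the lamin intensity in its lane, using unsaturated exposures.
2. Within each experiment, calculate the percentage reduction as 100 × (1 − N_drug / N_vehicle).
3. Report all three values with their mean and spread.
4. Present cytosolic FLAG divided by GAPDH as supporting evidence. Its percentage rise need not equal the nuclear percentage fall, because the starting pools may differ in size.
5. Show the lysate, marker and background blots alongside.

No abundance correction is needed. She can describe the result as the reduction in the nuclear pool after three hours of treatment, consistent with import through importin β1.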